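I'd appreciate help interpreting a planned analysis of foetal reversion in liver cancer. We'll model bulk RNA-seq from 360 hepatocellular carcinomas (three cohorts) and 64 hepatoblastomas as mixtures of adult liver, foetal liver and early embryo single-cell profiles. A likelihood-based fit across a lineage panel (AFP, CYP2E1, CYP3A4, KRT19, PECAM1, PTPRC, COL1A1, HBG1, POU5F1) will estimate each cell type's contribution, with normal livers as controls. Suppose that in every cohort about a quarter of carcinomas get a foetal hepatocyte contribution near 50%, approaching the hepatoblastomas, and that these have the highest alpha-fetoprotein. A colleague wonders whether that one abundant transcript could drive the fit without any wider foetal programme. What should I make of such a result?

Your colleague's concern depends on how much independent evidence the fit has for foetal hepatocyte identity. Across thousands of genes, one transcript might be outvoted, but you have nine. PECAM1, PTPRC, COL1A1 and HBG1 mainly report endothelial, immune, stromal and erythroid cells, KRT19 marks biliary or progenitor cells, and POU5F1 marks pluripotency. The split between foetal and adult hepatocytes therefore rests almost entirely on AFP against CYP2E1 and CYP3A4. AFP is the only strong positive foetal hepatocyte marker, and it varies over orders of magnitude among carcinomas. The model can only explain abundant AFP by adding foetal hepatocytes, whatever switched the gene on. That is easily enough to produce a contribution near 50%.

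The two cytochromes offer little independent support. Carcinomas often lose them through dedifferentiation, inflammation or altered zonation signalling. With no malignant hepatocyte reference, that loss also gets scored as foetal. Normal livers will not cancel this error, because they have neither AFP reactivation nor tumour-related cytochrome loss. Three cohorts would reproduce the same bias, and hepatoblastomas would look similar because they too are rich in AFP. The association with the highest alpha-fetoprotein is largely circular, even if measured in serum.

I would read the result as identifying an AFP-high, probably cytochrome-low subset of carcinomas. It would not establish a wider foetal programme, or that half the cells or transcripts are foetal-like. These tumours may well have such a programme, but this panel cannot distinguish it from isolated AFP reactivation with loss of adult function. Refit using hundreds of genes that separate foetal from adult hepatocytes, excluding AFP and proliferation genes, and check for coordinated gain of markers such as DLK1, IGF2, LIN28B and CYP3A7. Simply dropping AFP from the nine would leave too little information. If the same tumours still approach the hepatoblastomas through gain of foetal genes, you have good evidence for reversion.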